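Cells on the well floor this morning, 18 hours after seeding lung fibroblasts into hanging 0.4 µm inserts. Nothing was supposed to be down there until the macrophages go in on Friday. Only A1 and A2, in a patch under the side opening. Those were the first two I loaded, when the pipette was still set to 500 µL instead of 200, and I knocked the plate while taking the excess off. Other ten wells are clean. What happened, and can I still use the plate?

Almost certainly, cell suspension spilled through the side openings when you knocked the overfilled inserts. Fibroblasts don't cross intact 0.4 µm membranes, and the plate is usable.

1. Move the A1 and A2 inserts to a fresh plate, rinsing their outsides in warm medium. Don't reuse those wells, since stray fibroblasts would contact the macrophages directly.
2. While transferring, hold each over an empty well. Steady dripping suggests a damaged membrane, so replace that insert.
3. Compare their coverage with the other ten, since both probably received the wrong cell number. If you need all twelve, seed two replacements today. Otherwise, keep these two for staining.
4. Check all the well floors again on Friday before adding macrophages.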